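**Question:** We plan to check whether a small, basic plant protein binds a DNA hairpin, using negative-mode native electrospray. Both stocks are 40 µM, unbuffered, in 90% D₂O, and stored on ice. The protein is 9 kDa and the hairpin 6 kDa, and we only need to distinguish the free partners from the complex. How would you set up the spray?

**Best answer:** Most people would worry about deuterium shifting the masses, but your species are kilodaltons apart.

What concerns me is that the storage liquid goes into the measurement too. A sample's surroundings can disable a readout while the target is still there. Microbiologists meet this when acidic culture fluid flattens a fluorescent sensor's peaks, for unknown reasons, and hides real antibacterial activity.

Your equivalent is D₂O. It can nearly abolish negative-mode protein signals, apparently through heavy sodium adduction, while RNA stays visible. For your protein and DNA this is only a suspicion, but a spectrum showing just the hairpin could be mistaken for failed binding.

Make a matched H₂O mixture, and record both solvents in both polarities at the same concentration and emitter size. Suppression should show as a disproportionate negative-mode loss in D₂O, with more sodium adducts. If so, use roughly 1 µm emitters and ammonium acetate, expecting partial recovery. Leave in-source activation until last, since it could break your complex.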